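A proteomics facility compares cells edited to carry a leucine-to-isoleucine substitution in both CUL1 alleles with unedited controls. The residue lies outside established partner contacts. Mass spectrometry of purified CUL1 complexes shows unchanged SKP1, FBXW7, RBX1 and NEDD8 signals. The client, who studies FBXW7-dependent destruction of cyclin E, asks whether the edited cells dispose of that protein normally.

**Do the spectra answer the client's question?**

They do not, because they show only that the ligase is built and neddylated. A chemically mild scaffold change can leave both intact yet impair degradation, apparently by weakening substrate binding to the adaptor. This is known from just one variant and substrate, so it needs testing here.

**Which purification should the facility add?**

It should purify FBXW7 from both backgrounds at matched expression and divide cyclin E intensity by FBXW7 intensity. Brief proteasome inhibition should come first, with inputs checked, because accumulated cyclin E could conceal weak binding. A lower ratio in edited cells suggests poor recruitment.

**How can the client tell whether the pathway still operates?**

The client should deplete CUL1 and FBXW7 separately in edited cells and several wild-type controls, verify depletion, and quantify cyclin E. An increase confined to the controls suggests that the edited pathway was already inactive. Half-life, ubiquitination and mRNA measurements can then confirm a turnover defect, and reverting the edit tests its cause.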